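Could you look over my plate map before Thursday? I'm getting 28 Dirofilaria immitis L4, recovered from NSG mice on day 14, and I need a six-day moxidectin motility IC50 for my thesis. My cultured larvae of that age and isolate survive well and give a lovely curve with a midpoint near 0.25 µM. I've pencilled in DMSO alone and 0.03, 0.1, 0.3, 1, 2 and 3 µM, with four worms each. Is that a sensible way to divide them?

Four per group is workable, but raise your top dose to at least 100 µM. Mouse-reared L4 are likely to need tens of micromolar, so your present plate could finish with nearly every worm moving.

Your lovely curve describes larvae that have survived without developing normally. Cultured L4 reach only about half the normal length, often moult incompletely and have deteriorating cuticles and guts. That is the likely, though unproven, reason they are so easily paralysed. I would proceed as follows.

1. Use vehicle plus 0.3, 3, 10, 30, 60 and 100 µM. This reaches 400 times your cultured IC50, keeps one dose near it and puts most worms where you can expect a response.
2. Before Thursday, incubate the strongest solutions in complete medium and look for crystals under the microscope. If 200 µM stays dissolved, you could substitute it for 3 µM. Drop any dose that precipitates, and describe all concentrations as nominal.
3. Give the control as much DMSO as the highest dose contains.
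4. Set up cultured larvae the same day, including their usual low doses. Record length and moulting in both populations. The expected gap rests on few experiments, so your thesis should have its own comparison.
5. On day six, fit percentage immotile against concentration C using bottom + (top − bottom) × C/(IC50 + C).
6. Quote an IC50 only if your observations bracket 50%, and call it approximate if the curve hasn't levelled off. If no group gets that far, write that it exceeds your highest usable concentration.

Please don't describe a high value as resistance. Moxidectin can reduce larval numbers in mice even though it takes a great deal to paralyse them in a well.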